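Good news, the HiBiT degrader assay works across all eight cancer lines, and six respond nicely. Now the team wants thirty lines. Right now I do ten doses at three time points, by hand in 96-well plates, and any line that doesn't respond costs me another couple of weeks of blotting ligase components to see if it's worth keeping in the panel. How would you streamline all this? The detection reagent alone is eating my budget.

I'd move to 384-well plates, screen at one time point, and stop blotting every nonresponder. Going from 100 µL to 20 µL of culture and dropping two time points cuts detection reagent about fifteenfold per line.

- Seed roughly 2,000 to 4,000 cells in 20 µL in white plates and add an equal volume of lytic reagent. Shake, wait ten minutes, and read. Check that each line falls in the linear range.
- Choose the earliest time at which your six responders approach maximal degradation, often around six hours. Retest only weak or negative lines at 24 hours, with a viability readout such as CellTiter-Fluor.
- Keep ten doses in duplicate, with DMSO and background controls, and repeat on a second day. Fill the edge wells with PBS.
- Prepare single-use compound dilution plates and use an electronic multichannel, or borrow a core facility's dispenser.

For nonresponders, replace the blots with a control degrader that recruits the same ligase, such as dBET6 for CRBN or MZ1 for VHL. These degrade BRD4, so they need their own readout, such as immunofluorescence or one BRD4 blot after four hours at 100 nM and 1 µM. If BRD4 disappears, the ligase works and the problem is probably specific to your compound or target. If it stays, suspect the ligase machinery or drug efflux. Keep either kind of line as an annotated nonresponder, and investigate only those that affect a project decision.

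Before adding lines, check DepMap for target, ligase and ABCB1 expression, plus ligase mutations. Tagging 22 more lines may be your biggest job, so use knock-in pools where the signal allows. If you have a good antibody, plate-based immunofluorescence avoids both tagging and HiBiT reagent. If the team needs kinetics, use LgBiT and a live-cell substrate in a few representative lines.

Validate the smaller format on two responders and one nonresponder first, then freeze assay-ready vials so you aren't maintaining thirty cultures.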